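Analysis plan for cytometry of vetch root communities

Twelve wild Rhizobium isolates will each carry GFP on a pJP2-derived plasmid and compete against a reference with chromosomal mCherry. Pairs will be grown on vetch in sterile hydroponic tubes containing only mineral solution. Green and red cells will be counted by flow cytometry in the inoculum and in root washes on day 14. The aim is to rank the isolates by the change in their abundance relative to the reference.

Green counts alone could understate competitiveness, because some wild isolates readily lose plasmids despite RK2 par genes. Half retention would halve the index. We will therefore grow each isolate alone, unselected, for about 20 generations and on vetch for 14 days, then plate nonselectively and score at least 100 colonies for the marker. Where loss occurs, nonfluorescent colonies from mixtures will be identified by strain-specific PCR and shares recalculated. Failing that, green counts will be divided by on-plant retention as an approximation. Isolates with nearly complete retention on plants will remain uncorrected.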